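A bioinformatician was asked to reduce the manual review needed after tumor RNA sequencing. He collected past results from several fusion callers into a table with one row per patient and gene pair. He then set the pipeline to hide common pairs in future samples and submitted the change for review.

The table has lost something essential, namely which programs made each call. One error-prone program can now make a genuine fusion seem common enough to hide, however well supported it is in a new tumor. Restore that information and demand agreement first, for example two of three callers. Define frequency as the share of past patients with such agreement in a single sample, and hide only pairs well above the commonest driver's prevalence. Keep per-caller frequencies to identify unreliable votes, and test the revision on held-out confirmed cases.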